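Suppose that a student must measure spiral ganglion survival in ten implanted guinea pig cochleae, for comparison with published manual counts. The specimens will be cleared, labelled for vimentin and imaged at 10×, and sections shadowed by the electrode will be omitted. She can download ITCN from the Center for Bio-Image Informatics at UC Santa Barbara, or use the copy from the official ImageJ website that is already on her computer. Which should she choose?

The choice looks like one of convenience, since both tools carry the same name. However, software distributed by separate routes can differ in which settings it exposes. When a hidden setting determines how much evidence is needed to register an object, two users can enter identical values, analyse identical images and obtain quite different totals.

In ITCN that setting is the detection threshold. The Santa Barbara version allows the user to choose it, whereas the ImageJ website version reportedly omits it and runs at 0.0. The size of the resulting error has to be learned by measurement: in this preparation, counts are about 1.6 times those made by hand, probably because weak intensity peaks are included. If that ratio held in her implanted ears, a loss of a third of the neurons would be completely concealed.

She should take the Santa Barbara version and enter a threshold of 0.1, with a cell diameter of 17 µm and a minimum distance adapted to her pixels. Blind manual counts of identical areas from every turn provide the check. Any counts already made with the installed copy should be repeated or, failing that, multiplied by about 0.63 for a rough whole-cochlea estimate. Her report should state the source, the threshold and any correction.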